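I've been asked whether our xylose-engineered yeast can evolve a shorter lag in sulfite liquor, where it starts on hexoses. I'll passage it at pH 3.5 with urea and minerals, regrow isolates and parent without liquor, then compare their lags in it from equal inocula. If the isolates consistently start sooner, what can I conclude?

This is a lean recipe for hard-pressed cells, and a scarce ingredient can hide what cells could achieve. Fly cells short of cholesterol, for example, secrete less mature Hedgehog protein despite having the machinery. My cultures might similarly stall before xylose, their last substrate, and so probably escape selection for using it.

To mislead me, though, that would have to touch my claim. Lag is over before the xylose phase would begin, and parent and isolates face identical medium. An earlier start that survives regrowth without liquor shows an inherited improvement under these conditions, whatever sugar remains. I'll keep the urea and minerals and run the comparison as planned.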